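A binding protein usually melts at a higher temperature once it holds its ligand. Yet a freshly purified one can show no rise with the correct ligand, probably because it picked some up in the cells that made it. Repeated dialysis can bring the missing shift to light.

Frog larvae kept unfed in clean-looking water can turn up with full guts, possibly from swallowing microbes or debris, so growth credited to yolk may owe something to food. I mention both because having added nothing is no proof that nothing was supplied.

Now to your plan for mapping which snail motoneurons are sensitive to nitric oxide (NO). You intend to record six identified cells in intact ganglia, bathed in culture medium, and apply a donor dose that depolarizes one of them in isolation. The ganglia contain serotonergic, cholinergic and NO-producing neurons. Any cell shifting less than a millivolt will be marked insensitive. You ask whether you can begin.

Your map depends on adding something the preparation can provide for itself, and wherever that happens, the addition understates what the substance does. The ganglion is like the protein's host or the larvae's water, and a motoneuron bathed in local NO is like the occupied protein. You might mark cells insensitive precisely because they are already responding fully.

Tissue NO can leave an otherwise effective dose with almost nothing to do. That is known for one motoneuron, and needs testing in your others. Unlike ligand carried through a purification, NO is continually replaced, so you must stop its manufacture. Give one set of ganglia 1 mM L-NAME plus 100 µM 7-nitroindazole for one to two hours, and another set vehicle. Then repeat the same dose in each cell type. Count a cell whose response emerges as sensitive, and consider opposing synapses only after this test.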